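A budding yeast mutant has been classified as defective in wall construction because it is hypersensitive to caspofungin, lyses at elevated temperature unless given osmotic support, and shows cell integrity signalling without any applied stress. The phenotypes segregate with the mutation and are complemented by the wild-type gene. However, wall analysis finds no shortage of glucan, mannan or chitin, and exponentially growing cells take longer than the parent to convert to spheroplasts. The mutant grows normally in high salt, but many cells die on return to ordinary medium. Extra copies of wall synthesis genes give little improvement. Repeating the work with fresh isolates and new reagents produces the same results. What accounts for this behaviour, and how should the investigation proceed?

The likeliest cause is excess turgor from trapped glycerol, through a defect in the Fps1 channel or its regulators Rgc1 and Rgc2. Pressure triggers integrity signalling and wall reinforcement, explaining slow digestion and reliance on glucan synthesis. Death on leaving salt suggests that accumulated glycerol cannot escape.

Measure intracellular and released glycerol before and during the first minutes of downshock, alongside the parent and an fps1 deletion. Harvest by filtration with isotonic washes. Then test whether deleting both GPD1 and GPD2 (either alone may be insufficient) or expressing constitutively open Fps1 suppresses lysis, signalling and caspofungin sensitivity. If efflux is impaired, examine Fps1 localisation and epistasis with the fps1 deletion. Abundance is a poor guide, because inactive Fps1 can accumulate.

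High glycerol with normal efflux suggests overproduction, so check Hog1 activity. If glycerol is normal, examine wall cross-linking and ultrastructure, which composition measurements miss.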